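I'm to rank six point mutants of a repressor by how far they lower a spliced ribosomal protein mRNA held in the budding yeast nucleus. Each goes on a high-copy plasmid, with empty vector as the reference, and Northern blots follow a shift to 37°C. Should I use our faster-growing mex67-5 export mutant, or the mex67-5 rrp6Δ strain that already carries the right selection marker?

My reference culture gets a drastic treatment of its own. When a baseline is already pushed in the direction being tested, little remains for the test to show. Rat work has a version of this: injected vancomycin, meant as a gut-sparing control for oral dosing, lowers microbial metabolites too, possibly by reaching the intestine in bile. Subtracting it can understate the microbes' contribution.

For me, the export block could be doing the repressor's job. If the empty-vector band is nearly gone, all six mutants will look equally feeble and my ranking will be noise.

The known route is the nuclear exosome, which can degrade mature mRNA trapped by the block. So I'll take the double mutant, which lacks its Rrp6 nuclease. Labs disagree about this effect, so I'll first check that the deletion raises my transcript in blocked empty-vector cells, and that the normal repressor lowers it again. I'll pilot 15, 30, 60 and 120 minutes, then harvest at the earliest point when old cytoplasmic mRNA has largely cleared and the control band could still show a severalfold drop.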